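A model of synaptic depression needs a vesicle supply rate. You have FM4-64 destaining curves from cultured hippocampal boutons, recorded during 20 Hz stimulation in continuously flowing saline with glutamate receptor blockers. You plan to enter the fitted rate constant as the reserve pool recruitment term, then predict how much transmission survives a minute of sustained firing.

Remeasure before fixing that parameter. Perfusion cannot remove FM4-64 still bound to membrane, so vesicles may take it back inside. If half returns, your supply rate roughly halves and the model exaggerates depression. Perfuse about 1 mM Advasep-7 or Captisol, both dye scavengers, during the wash, the baseline and, crucially, every train. Because findings vary between laboratories, compare FM4-64 with and without scavenger against faster-dissociating FM2-10 with scavenger. Use the scavenged FM4-64 rate only when FM2-10 destains no faster. Otherwise, improve clearance and test again.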